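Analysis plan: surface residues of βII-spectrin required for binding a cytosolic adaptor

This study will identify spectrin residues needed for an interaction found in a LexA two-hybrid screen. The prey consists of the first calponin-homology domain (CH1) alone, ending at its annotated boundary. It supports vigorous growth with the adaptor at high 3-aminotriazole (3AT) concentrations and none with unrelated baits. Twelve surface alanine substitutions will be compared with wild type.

All substitutions will be made in the existing, intact CH1 prey. Starting inside a domain is warranted when a retained element may be suppressing the interaction, as the first CH2 helix can in weak or silent β-spectrin fragments. This prey contains no CH2 and interacts strongly, so its conventional boundaries are appropriate.

Three independent transformants per variant will be spotted at equal density on 0, 1, 2, 5, 10, 25, 50, 100 and 200 mM 3AT. Every plate will carry wild-type and empty-vector controls. The outcome will be the highest concentration supporting growth on day four, scored without knowledge of variant identity.

A variant will be classed as impaired if its median tolerance falls at least two steps below wild type and immunoblotting shows comparable expression. Poorly expressed variants will be reported as uninterpretable. Scores will be treated as ordinal, and no affinities will be calculated.

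Impairing substitutions will be mapped onto a CH1 structural model. A surface cluster will be reported as a candidate interface, pending folding checks and independent testing in cells.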